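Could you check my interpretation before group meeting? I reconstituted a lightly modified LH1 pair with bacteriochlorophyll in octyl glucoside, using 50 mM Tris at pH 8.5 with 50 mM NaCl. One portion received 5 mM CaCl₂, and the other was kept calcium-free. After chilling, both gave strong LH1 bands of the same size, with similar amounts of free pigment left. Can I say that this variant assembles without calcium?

Most people would simply compare each LH1 band with its free pigment band, and that is right here. Buffer salt misleads when it suppresses a fragile construct's calcium-free assembly below detection, so that calcium appears essential. Your calcium-free portion gave a strong band, so nothing has been hidden and you do not need another buffer to answer the question. Overlay the spectra, give both ratios, and report that the variant assembles without calcium and gains no detectable yield from it under these conditions. Include the buffer composition as usual.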